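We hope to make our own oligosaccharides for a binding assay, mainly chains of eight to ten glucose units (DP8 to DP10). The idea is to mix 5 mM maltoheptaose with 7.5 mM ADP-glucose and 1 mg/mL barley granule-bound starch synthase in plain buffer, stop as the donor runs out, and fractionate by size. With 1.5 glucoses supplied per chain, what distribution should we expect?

Your ratio fixes the average length, but the spread depends on how the growing chains compete with the starting material. When every member of a series reacts equally, additions are shared out in a compact, Poisson-shaped peak. When reacting once makes a molecule more likely to react again, the early starters take much of the supply and many others get none.

Equal sharing would put about seven chains in ten within your window. Expect fewer, with more leftover DP7 and a long, shallow tail that may reach around DP20. A batch sized on the Poisson figure would leave you short.

This follows from a peculiarity of the barley enzyme whose cause is unknown. On short chains it appears to add one glucose per encounter, and DP7 tends to pile up. At DP8 its activity rises almost threefold, and it appears to start making several additions at a time. Your starting sugar is therefore a poor guide to its products.

Before scaling up, run small time courses on DP8 and maltotriose at your planned concentrations, allowing about one hour and six hours respectively. Measure relative rates on each available length at subsaturating acceptor, and simulate one-addition-per-encounter growth. Compare it with both profiles at equal glucose incorporation. If DP8 gives a longer tail than simulated, expect additional glucose to be lost to oversized chains. Size the batch from a maltoheptaose pilot's actual DP8 to DP10 yield.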